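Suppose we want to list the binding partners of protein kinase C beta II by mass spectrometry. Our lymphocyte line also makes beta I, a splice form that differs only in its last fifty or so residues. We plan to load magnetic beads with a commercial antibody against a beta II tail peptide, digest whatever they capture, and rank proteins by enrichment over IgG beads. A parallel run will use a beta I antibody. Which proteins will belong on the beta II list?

The spectrometer receives peptides from everything left on the beads, with no record of which bait each protein accompanied. Most of the kinase peptides are common to both forms, so a huge score for the kinase cannot tell you which one you caught.

Nor can the catalogue. In human cell lysates, the LAMP2B tail antibody ab18529 precipitates substantial LAMP2A, and the LAMP2A partners CD63 and Alix appear faintly in its eluate. Our antibody might behave similarly, and ranking against IgG would not reveal it.

So divide one lysate equally among beta II, beta I and matched IgG beads. Before digestion, blot the input and a portion of each eluate specifically for beta I. A pan-beta antibody cannot do this job. If beta I exceeds the IgG level on the beta II beads, capture is mixed, and your first move is to try again in cells lacking only beta I, confirming that beta II and the candidates remain in the input. Meanwhile, keep any protein shared by the two runs off the beta II list, especially one that is weak there and strong with beta I.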